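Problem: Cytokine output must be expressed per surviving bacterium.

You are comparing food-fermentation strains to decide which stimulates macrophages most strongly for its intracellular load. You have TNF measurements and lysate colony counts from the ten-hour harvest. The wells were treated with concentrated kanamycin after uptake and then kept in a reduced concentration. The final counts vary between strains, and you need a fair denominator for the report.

Likely complication: Dividing by the existing counts may exaggerate the potency of kanamycin-sensitive strains. Macrophages gradually internalize the antibiotic, which can shrink the denominator even at a concentration that scarcely kills in cell-free medium.

Remedy: Collect both measurements again, with no antibiotic present after the initial kill.

1. Treat infected cells for two hours with the lowest dose shown to kill every strain in your medium within that time.
2. Wash three times with warm drug-free medium and plate baseline lysates.
3. Continue in medium lacking kanamycin, penicillin, and streptomycin.
4. Plate supernatants after the washes, midway, and at harvest.
5. Collect the TNF samples, inspect the monolayer, wash, and lyse. Divide TNF per well by viable intracellular bacteria per well.

Verification: Supernatant bacteria should be few compared with those in the lysate, particularly as they can also stimulate TNF. If they are numerous, improve the kill and washing or harvest sooner.

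Limits: No dose is established as safe, and old counts cannot be reliably adjusted. Compare wells with and without continued kanamycin to learn how far your strains are affected.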